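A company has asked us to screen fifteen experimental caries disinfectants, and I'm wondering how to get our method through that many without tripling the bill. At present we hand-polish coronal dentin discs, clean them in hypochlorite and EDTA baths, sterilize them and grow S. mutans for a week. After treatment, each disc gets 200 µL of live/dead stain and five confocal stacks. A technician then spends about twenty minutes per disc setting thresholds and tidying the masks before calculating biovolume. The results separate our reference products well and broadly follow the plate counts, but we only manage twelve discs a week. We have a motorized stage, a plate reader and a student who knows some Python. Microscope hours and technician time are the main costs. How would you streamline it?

I'd screen all fifteen on the plate reader and take only the best three or four to the confocal.

1. Find out what the technician is tidying away. Hypochlorite, especially with EDTA, can erode root dentin so it stains red and reads as dead cells. Coronal discs may do the same, so stain sterile discs prepared with and without the baths. If they cause background, drop the hypochlorite, try sonication in water or brief EDTA alone, and confirm that biofilm still grows normally.

2. Grow discs in staggered 48-well plates, spreading each tooth across treatments. Use two discs per product in each of three runs, plus vehicle, reference and sterile controls. Bought hydroxyapatite discs save polishing if dentin penetration can wait.

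3. Neutralize, rinse and screen with resazurin, reading the transferred liquid at about 560/590 nm. Include product-only blanks, and use lactate production or spot plating if anything interferes.

4. Have the student script background subtraction, one thresholding rule, size filtering and biovolume in scikit-image. Validate against twenty or so previously scored discs, then just review the overlays. For any finalist containing hypochlorite, check that a treated sterile disc scores near zero.

5. Automate stage positions in a multi-disc holder, staggering the staining. Reanalyze old data to see whether three stacks and wider z-steps suffice.

6. Try staining face down in 50 µL, though this saves the least.

Run your reference products through first to confirm that their ranking holds, and check finalists by plate counts, since suppressed metabolism can look like killing.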